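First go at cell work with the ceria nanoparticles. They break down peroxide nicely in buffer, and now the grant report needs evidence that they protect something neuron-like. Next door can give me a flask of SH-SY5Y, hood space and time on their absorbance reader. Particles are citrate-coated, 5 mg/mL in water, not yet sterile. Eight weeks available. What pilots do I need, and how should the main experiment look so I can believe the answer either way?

You need three pilots, covering particle stability, assay compatibility and peroxide dose. Spend two weeks learning the cells in DMEM/F12 with 10% FBS and freezing backups. Meanwhile, filter the particles at 0.22 µm, checking recovery by UV absorbance, and look for aggregation after 24 hours in medium. If filtration removes them, prepare a batch aseptically.

In weeks three and four, seed 20,000 cells per well in 96-well plates with a PBS border. Test 1 to 100 µg/mL particles for toxicity using WST-8, with cell-free particle wells to reveal interference. Separately, titrate fresh peroxide from 25 to 800 µM for 50% killing at 24 hours. Use pyruvate-free medium, since pyruvate consumes peroxide.

Then run three independent experiments, leaving a week spare. Give three nontoxic doses for 24 hours, in quadruplicate, and challenge with particles either washed off or left on. Include untreated, peroxide-only, particle-only and citrate vehicle controls, plus catalase as a positive control. Confirm the key result with trypan blue counts.

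Protection after washing supports a cell-associated effect, while protection only with particles left on suggests scavenging in the medium. A negative is credible for that medium and injury level if catalase rescues and killing is consistent. Do repeat your peroxide breakdown assay in medium early, because phosphate and serum can change ceria's activity.

Low-serum DMEM can hide a small molecule's protection despite a working positive control. Whether that applies to ceria is unknown, so if your first run is negative, add plates switched a day before challenge to serum-free Neurobasal-A with 0.4% antioxidant-free B27, rechecking peroxide dose, aggregation and toxicity.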